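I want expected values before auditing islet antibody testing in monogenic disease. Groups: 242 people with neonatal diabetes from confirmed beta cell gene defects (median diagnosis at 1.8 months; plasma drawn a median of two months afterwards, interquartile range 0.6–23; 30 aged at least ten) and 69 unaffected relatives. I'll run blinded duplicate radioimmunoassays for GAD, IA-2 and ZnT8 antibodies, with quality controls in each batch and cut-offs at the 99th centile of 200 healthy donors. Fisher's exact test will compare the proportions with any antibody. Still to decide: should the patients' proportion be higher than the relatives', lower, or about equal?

The starting point is the background rate built into the cut-offs. Each assay calls about 1% of healthy people positive, so three largely independent assays will flag roughly 3%. Thresholds estimated from 200 donors are imprecise, but they apply to both groups. Beta cell gene defects cause diabetes through failed development, impaired secretion or cell stress, none of which requires autoimmunity. Dying cells may release antigen, but that alone is unlikely to break tolerance in people with normal immune regulation and no selection for high-risk HLA types.

One concern is that antibodies fade after diagnosis, so late samples could hide an earlier response. To erase a substantial excess, however, the loss would have to affect most of the cohort. Half were sampled within two months and three quarters within about two years, when these antibodies usually remain detectable in autoimmune diabetes. Even complete loss in the 30 people aged at least ten would only reduce a true prevalence of 20% to about 17.5%. Fading is therefore too small an effect to change the comparison.

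Maternal IgG could push the other way, since many samples come from young infants. It would matter only if many mothers carried islet antibodies, and there is no reason to expect that, even among mothers with the same monogenic diabetes. Insulin treatment can also induce antibodies, but these recognise insulin, which is absent from this panel.

The proportions should be about equal, at roughly 3% each and plausibly anywhere from 1% to 6%. That means around seven patients and two relatives, mostly with a single antibody just above the cut-off, and almost nobody with multiple antibodies. Fisher's test will probably be non-significant, which would argue against a large excess, although 69 relatives cannot exclude a difference of a few percentage points.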